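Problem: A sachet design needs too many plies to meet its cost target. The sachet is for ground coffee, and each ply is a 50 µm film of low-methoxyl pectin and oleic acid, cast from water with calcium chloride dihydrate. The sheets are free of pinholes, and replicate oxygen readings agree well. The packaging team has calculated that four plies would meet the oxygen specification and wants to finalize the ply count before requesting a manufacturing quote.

Likely cause: The count may reflect an avoidably leaky formulation. Calcium chloride pulls an unbuffered casting mixture toward pH 3.5, pectin's pKa, leaving about half its carboxyl groups protonated. Calcium propionate or acetate raises the pH to roughly 4.4–4.8 and tends to lower oxygen permeance, probably by freeing more groups for calcium bridging.

Remedy: Change the salt before fixing the design.

1. Replace each gram of chloride dihydrate with 1.27 g of anhydrous calcium propionate. This holds calcium constant, as increasing it risks cracking.
2. Add the dissolved salt slowly with strong stirring, and confirm a cooled pH of about 4.4–5.0. Expect a thicker liquid.
3. Make several films with each salt and measure them at service humidity. Reported benefits are inconsistent, so this check is necessary.
4. Compare permeance multiplied by thickness, then recalculate the count using the better film. For identical plies, divide single-ply permeance by the permitted permeance and round up.

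Limits: Do not budget for improved carbon dioxide retention. The coffee will also need separate protection from water vapor.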